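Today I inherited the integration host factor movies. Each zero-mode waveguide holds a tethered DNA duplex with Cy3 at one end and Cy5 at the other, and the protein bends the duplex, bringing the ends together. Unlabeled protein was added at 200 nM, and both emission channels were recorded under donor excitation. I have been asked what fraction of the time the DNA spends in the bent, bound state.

A rushed efficiency cutoff would overstate occupancy if acceptor-labeled protein were sticking to the wells, adding acceptor light without dimming the donor. That would call for a score requiring a donor drop. But my protein carries no dye, so any that sticks adds no Cy5 signal. Ordinary FRET efficiency will do.

I will correct for background and bleed-through, discard blinks and bleached stretches, and calculate E = A/(A + D) from the acceptor and donor intensities. Then I will cut midway between the two states and report the fraction of frames above that line.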